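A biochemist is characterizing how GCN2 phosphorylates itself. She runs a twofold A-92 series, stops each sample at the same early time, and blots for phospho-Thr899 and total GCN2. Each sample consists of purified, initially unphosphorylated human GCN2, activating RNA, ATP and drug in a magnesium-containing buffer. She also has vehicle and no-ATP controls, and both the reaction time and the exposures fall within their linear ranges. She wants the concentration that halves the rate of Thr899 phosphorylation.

The calculation follows from what produces the band.

In cells, a phosphorylation signal reflects a balance between kinases and phosphatases, and different sites need not respond together. There, A-92 can block eIF2α phosphorylation while leaving Thr899 largely intact, so following Thr899 invites overdosing or a false verdict of failure. A cellular working dose is therefore the lowest that prevents the stress-induced rise in phospho-eIF2α without raising it in unstressed cells. Reports of that mismatch are mixed, and anyone working in cells should check it with both antibodies and a GCN2-deficient control.

These samples contain purified enzyme, and Thr899 phosphorylation is itself the reaction of interest. The band is not standing in for another substrate, and there is no cellular stress response for the drug to provoke. The ordinary titration against Thr899 is correct.

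1. Band intensity is proportional to the amount of phosphorylated enzyme loaded. Divide it by total GCN2 to obtain a loading-corrected signal, P.

2. Early in the reaction, product accumulates in proportion to time. At drug concentration c, this gives P(c) = B + k × v(c) × t, where B is the no-ATP background, k is a detection constant, v is the rate and t is the incubation time.

3. Subtract B and divide by the corresponding vehicle value. Since k and t are shared across the blot, they cancel, leaving f(c) = (P(c) − B) / (P(0) − B) = v(c) / v(0).

4. Plot f against log concentration and fit f = 1 / (1 + (c / IC50)^h), where h describes the steepness. The fitted IC50 is the concentration that halves the rate.

5. Confirm that the doses bracket the midpoint and that the curve fits, then repeat with independent reactions to estimate uncertainty.

She can report this value as the IC50 for Thr899 autophosphorylation, together with the ATP concentration, enzyme concentration and reaction time.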